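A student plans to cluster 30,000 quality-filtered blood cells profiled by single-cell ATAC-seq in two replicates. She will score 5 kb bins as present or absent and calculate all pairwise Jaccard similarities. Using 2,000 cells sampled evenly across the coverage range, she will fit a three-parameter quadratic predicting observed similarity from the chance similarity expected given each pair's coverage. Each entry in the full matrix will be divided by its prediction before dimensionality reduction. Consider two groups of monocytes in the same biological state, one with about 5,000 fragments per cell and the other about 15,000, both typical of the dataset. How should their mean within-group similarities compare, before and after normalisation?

Let's start with two monocytes drawing fragments from the same accessible regions. While sampling is sparse, tripling the depth gives about nine times as many shared bins and three times the union, so Jaccard similarity roughly triples. Repeated hits in the same bins reduce that somewhat. The chance similarity rises with coverage in much the same way, which makes it a useful predictor.

Could fitting on a subset distort the correction? We have 2,000 cells, giving about two million pairs, to estimate three parameters. Those pairs are not independent, but the information is ample. The curve would need a substantial error between our two depths to matter, and both are typical values within an evenly sampled range, so we are interpolating where the fit is well supported.

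Before normalisation, we therefore expect the 15,000-fragment group to have a mean similarity roughly two to three times that of the 5,000-fragment group. After division, we expect the means to be approximately equal. Both will probably lie somewhat above one, because the curve describes mixed blood-cell pairs and two monocytes are more alike than average. The shallower group will remain noisier, but the systematic depth difference should be largely removed.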